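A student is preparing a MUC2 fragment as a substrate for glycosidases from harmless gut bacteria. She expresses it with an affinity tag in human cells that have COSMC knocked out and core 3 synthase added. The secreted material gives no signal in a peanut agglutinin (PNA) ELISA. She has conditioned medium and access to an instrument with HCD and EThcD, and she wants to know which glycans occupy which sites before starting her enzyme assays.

**Question 1. Is it enough to search for Tn and core 3?**

No. She should first consider which gene was disrupted. COSMC encodes a chaperone, so the core 1 synthase gene, C1GALT1, remains intact. Minor core 1 can persist and be detected by MS despite a negative PNA ELISA. Perhaps some enzyme folds without COSMC, although this is untested. Omitting core 1 would hide those glycopeptides and make the substrate seem more uniform than it is. If her assays require its absence, she should knock out C1GALT1 and verify the new material.

**Question 2. How should she prepare the sample and search the data?**

She should purify through the tag. Jacalin captures both Tn and core 1, whereas VVA favors Tn and can conceal core 1.

From the outset, she should allow HexNAc (+203.0794 Da) and Hex1HexNAc1 (+365.1322 Da) as variable Ser/Thr modifications, along with HexNAc2 (+406.1587 Da) for core 3 and its galactosylated form. The search must permit mixtures and enough modifications to occupy every site. If she has not removed sialic acids and sees m/z 274.092 or 292.103, she should add forms carrying +291.0954 Da per NeuAc.

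**Question 3. What would justify reporting core 1?**

The evidence is limited and laboratories disagree, so her own spectra must decide. She should look for precursors 162.0528 Da above the corresponding all-Tn form and for the oxonium ion at m/z 366.140. Neither settles the matter here, because galactosylated core 3 can give that ion and weighs the same as core 1 plus a separate Tn. She needs EThcD fragments showing whether the sugars sit on one residue or two, and must call unresolved cases ambiguous.

Finally, she should inspect the peptide spectra, and an intact mass spectrum if available, for unexplained hexose increments. Relative intensities are only estimates because glycoforms ionize differently.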